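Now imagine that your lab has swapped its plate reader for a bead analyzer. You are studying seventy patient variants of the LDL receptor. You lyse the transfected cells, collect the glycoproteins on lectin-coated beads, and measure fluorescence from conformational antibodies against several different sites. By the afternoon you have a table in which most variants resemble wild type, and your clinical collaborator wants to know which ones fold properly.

Test those variants on cells before you answer, and make sure you include the ones that look healthy. Your instrument is new, but you are still measuring protein that was dissolved out of a membrane and picked up by a lectin. Variants can bind well after that treatment and yet lose the whole antibody panel in cells. We don't know exactly why, and the evidence is slim and comes from plates, so check it with your own beads.

Here is how. Fix, permeabilize, stain and run flow cytometry. Get both assays into their linear range, aiming for wild-type cell staining more than five times background. Subtract mock from the variant and from wild type, divide the first by the second, and multiply by a hundred. Put aside anything expressing below about forty percent by tag. Then ask the identical question of both assays: are all the antibodies under fifty percent?

If the answers reproducibly differ, does the cytometer win? Not automatically. You tell your collaborator that the variant is format-dependent, and you measure whether it reaches the surface.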